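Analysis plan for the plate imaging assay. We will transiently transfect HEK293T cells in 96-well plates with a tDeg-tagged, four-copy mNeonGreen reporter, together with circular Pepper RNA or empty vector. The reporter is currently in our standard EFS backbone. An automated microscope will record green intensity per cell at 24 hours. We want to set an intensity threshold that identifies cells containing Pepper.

Compare UbC and miniCMV versions before setting any threshold. The reporter stays dark only while degradation keeps pace with synthesis, and EFS can apparently exceed that limit, lighting up empty-vector wells. Expect roughly twofold activation from EFS, tenfold from UbC and sixfold from miniCMV, which limits signal. These estimates rest on limited cytometry evidence, so we will check them on our microscope. Holding Pepper expression comparable, we will divide mean intensity with Pepper by mean intensity without it, report any background subtraction, and adopt the highest ratio with nearly dark controls and usable signal.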